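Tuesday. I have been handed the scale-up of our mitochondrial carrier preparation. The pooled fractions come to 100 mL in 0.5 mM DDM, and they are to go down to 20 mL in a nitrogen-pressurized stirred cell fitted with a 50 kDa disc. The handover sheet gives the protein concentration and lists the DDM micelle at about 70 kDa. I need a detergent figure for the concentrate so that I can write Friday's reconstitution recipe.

My first thought is 2.5 mM, since 70 exceeds 50. But this is still ultrafiltration, and that comparison does not predict retention. Dilute DDM goes straight through some 50 kDa polyethersulfone spin units and accumulates in cellulose ones. The evidence covers few products and does not prove that the material is responsible, so I cannot borrow a factor for my disc.

I need a blank run with the same disc type, pressure, stirring, volumes and starting DDM concentration. I will assay feed, retentate and filtrate and see that the amounts balance. Proton NMR against 1 mM DSS will do, comparing the 5.34 ppm signal per proton and correcting for dilution, though it needs at least about 0.2 mM.

My factor is then cf = (final − initial) / [(n − 1) × initial], with n = 5. Free DDM will be 0.5 × (1 + 4 × cf) mM. I will multiply by 20 mL and add protein-bound detergent, usually below two grams per gram. Since fouling could raise retention, I will assay the real concentrate before Friday too.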